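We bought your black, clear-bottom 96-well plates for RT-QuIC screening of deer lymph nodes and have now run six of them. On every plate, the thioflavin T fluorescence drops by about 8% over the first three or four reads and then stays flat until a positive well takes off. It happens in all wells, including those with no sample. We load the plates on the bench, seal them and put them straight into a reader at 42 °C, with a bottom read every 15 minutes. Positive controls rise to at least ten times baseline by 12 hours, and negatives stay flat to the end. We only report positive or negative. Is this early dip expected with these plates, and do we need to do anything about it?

Yes, that dip is expected, and you don't need to do anything about it. It is almost certainly the plate warming up. Thioflavin T fluorescence falls as temperature rises, and a plate loaded on the bench takes a while to settle at 42 °C. Seeing the same drop in wells without sample fits that explanation, and an 8% shift won't affect your calls when positives reach ten times baseline.

The only thing worth checking is how you set your threshold. If it uses the mean and standard deviation of the first few reads, the dip will raise it slightly. Reads from the flat stretch, at about one to two hours, give a cleaner baseline, provided nothing has started to rise. If you follow a validated protocol, keep its calculation and carry on.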